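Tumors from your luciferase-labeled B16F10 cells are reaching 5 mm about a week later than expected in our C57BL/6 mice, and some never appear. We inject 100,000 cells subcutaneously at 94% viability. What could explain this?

My best bet is an immune response to luciferase or a coexpressed marker such as GFP, which can delay or prevent tumors in C57BL/6 mice.

1. To check for rejection, inject parental and labeled cells side by side, five mice each. If only the labeled cells lag, try them in Rag1 knockout or NSG mice. Normal growth there points to immunity, while continued lag suggests a slower line.
2. Cell condition can be poor despite 94% viability. Overgrown B16F10 tend to turn dark and dendritic and form tumors less well, so suspect this if your pellet is black while sparse cultures pellet gray to white. Thaw an early vial, test for mycoplasma and stay below 80% confluence at every passage, including harvest.
3. Settling or leakage lowers the dose. Keep cells on ice, remix before loading, inject within 30 minutes and withdraw slowly.

Raising the dose to 300,000 to 500,000 often improves take. If rejection persists, use reporter-tolerant mice, or parental cells if calipers suffice.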